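When observation ends on a schedule designed for fast responders, late responders get recorded as poor ones or missed altogether.

Users who measure light from stimulated white blood cells may know the problem. Several mammals peak within about fifteen minutes, but horse blood takes closer to an hour, for reasons still unexplained. A short run captures only the rise and understates the output.

Those who culture prion-infected brain slices meet it over months. Normal tissue degenerates far later than tissue making excess prion protein, so an endpoint adapted from the latter finds healthy-looking neurons and leaves protective drugs untestable.

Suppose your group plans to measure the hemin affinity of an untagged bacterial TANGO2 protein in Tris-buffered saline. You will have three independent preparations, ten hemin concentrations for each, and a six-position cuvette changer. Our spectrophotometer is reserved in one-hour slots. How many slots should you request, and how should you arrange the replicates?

Counting cuvettes leaves out how long the response takes. Your Soret peak, like the light or the neuron loss, may arrive after the session closes. Each preparation would then give the same misleadingly feeble curve, and replication would only make weak or absent binding look convincing.

In this family, ferric hemin can need more than four hours to produce a peak near 412 nm. Here you also have a way to shorten the wait, since DTT yields a faster and bigger signal. Please reserve a pilot day first. Follow 10 µM protein plus 10 µM hemin for six hours in darkness, with and without 5 mM fresh DTT, using the other four positions for protein-only and hemin-only controls. Then book the titrations, staggering separate tubes so that each is read at the plateau time for the better condition.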